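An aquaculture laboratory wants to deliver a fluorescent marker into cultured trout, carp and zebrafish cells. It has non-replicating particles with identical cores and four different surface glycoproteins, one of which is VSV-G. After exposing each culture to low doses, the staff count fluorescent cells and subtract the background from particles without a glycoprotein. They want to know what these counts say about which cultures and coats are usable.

A cell fluoresces only when a particle enters and its core is expressed. At low dose, signal is approximately S = dose × E × C, where E is coat-specific entry and C is the culture's support for the core.

Absent VSV-G signal can therefore mean that only E_G is near zero. Reproducible signal from any coat establishes C > 0, so test all four and keep that culture. If all fail, the cause remains unresolved.

At equal doses, dividing by VSV-G gives E_test/E_G, which rises whenever VSV-G enters poorly. Instead, compare each stock with itself on a fixed susceptible culture.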